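A strain whose only copy of a gene is under a repressible promoter can already be a partial loss-of-function mutant before you add repressor. Comparing that strain with and without repressor reveals only the additional defect, and so understates the gene's role.

Normal transcript level and normal growth do not rule this out. In diploid Candida albicans with one allele of the essential GTPase gene ARF2 deleted and the other under Tet-off control, untreated cells look like wild type on both checks. Yet they have more than twice the normal volume and, when induced with serum, form true hyphae only about a third as often. Partial repression then nearly abolishes hyphae, so the within-strain comparison gives a convincing result with no hint that its baseline is abnormal.

The single regulated allele supplies too little gene function: adding a native-promoter copy restores size and shape. Why it falls short is unsettled. Loss of native regulation is one possible explanation. Loss of the second allele is another, though the normal transcript level argues against it. The add-back restores both, so it cannot distinguish them.

Whatever your gene, measure the phenotype you care about in the conditional strain beside its wild-type parent, with and without repressor. Include an add-back, made by integrating the gene with its own promoter and terminator into the conditional strain. Using 1 kb of each flank works in C. albicans. For an essential gene, a workable approach is a repressor dose that lowers the transcript while largely sparing growth. For ARF2, 0.005 μg/ml doxycycline does this, but check both in your own strain.

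Also test untreated cells under stress. In the ARF2 strain, incubation at 42°C, Congo red and calcofluor white each expose growth defects that ordinary plates hide. These tests do not replace measuring your own phenotype.

Not every trait is affected. The untreated ARF2 strain polarizes actin normally, and full repression stops its growth, correctly showing that the gene is essential. The warning rests on this one gene. Whether it extends to other genes and promoters, to haploids, or to diploids with both promoters replaced is not established, so check in those cases too.

Read the baseline first. If the untreated strain closely matches wild type, it is a fair control for that phenotype. If it differs and the add-back fails to rescue, check the strain and constructs before blaming the gene. If the add-back rescues, count the baseline defect as part of the gene's role, and report both untreated and repressed values against wild type.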